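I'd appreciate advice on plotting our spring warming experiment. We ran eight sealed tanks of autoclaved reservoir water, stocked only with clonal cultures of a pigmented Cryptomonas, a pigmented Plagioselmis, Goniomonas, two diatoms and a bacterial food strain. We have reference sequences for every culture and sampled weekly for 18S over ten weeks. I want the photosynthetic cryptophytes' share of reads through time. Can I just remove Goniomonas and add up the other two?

Yes, you can. Filtering by name becomes unreliable in natural communities, where unfamiliar cryptophytes without plastids appear to be assigned to photosynthetic genera and remain after CRY1 and Goniomonas are removed. There, the curve must come from cells scored for chloroplasts. Your water was autoclaved and stocked with known clones, so the only aplastidic cryptophyte present is the one you added, and its reads are easy to recognize.

Start by matching the sequence variants to your culture references, with your usual quality filtering and blanks. For each sample, add the Cryptomonas and Plagioselmis reads and divide by total eukaryotic reads. Plot that fraction against week for every tank, with Goniomonas as a separate line. When you test the effect of warming, treat tanks as replicates and weeks as repeated measurements.

Label the axis as relative 18S abundance. As with any amplicon data, gene copy numbers differ among species, and a diatom increase can lower the cryptophyte share. You need no additional microscopy to answer the question you have asked.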